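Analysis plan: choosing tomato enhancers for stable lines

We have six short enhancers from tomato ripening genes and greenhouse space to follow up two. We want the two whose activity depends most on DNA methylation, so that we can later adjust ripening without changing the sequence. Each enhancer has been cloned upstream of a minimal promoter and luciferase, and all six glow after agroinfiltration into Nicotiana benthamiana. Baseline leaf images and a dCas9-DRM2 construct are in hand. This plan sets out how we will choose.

The natural first move is to target DRM2 to each enhancer and rank the changes in light. That assumes the incoming T-DNA stays unmethylated. The leaf may methylate it unaided, leaving DRM2 little to add, so our best candidate could rank last. We will therefore test removal of methylation before rejecting any enhancer.

1. Design central and terminal guides and deliver each separately. Editing appears to be local, so terminal guides alone could miss a response.

2. Pair each guide, and a scrambled guide, with dCas9 fused to the human TET1 catalytic domain, dCas9 fused to dead TET1, and dCas9 alone. Run active and dead DRM2 as well, because some enhancers may escape host methylation.

3. Include a minimal-promoter-only reporter and a known methylation-independent element. Neither should respond.

4. Compare treatments within leaves. For each guide, calculate R = (targeting/scrambled with active TET1) ÷ (targeting/scrambled with dead TET1). Test log R against zero across plants.

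5. Read R below one as methylation supporting activity, and R above one as repression. Reverse these readings for DRM2. Flag similar changes with dead enzyme or dCas9 alone as likely binding artifacts.

6. Bisulfite sequence each reporter with scrambled and targeting guides. Rely on TET1 where baseline methylation is high and on DRM2 where it is low. This check matters because the evidence for host methylation is thin and indirect, and weak DRM2 could also give a flat result.

7. If the leaf appears saturated, test added methylation in Saccharomyces cerevisiae, which has none. Integrate the enhancer upstream of an aureobasidin A resistance gene and express dCas9-MQ1(Q147L). Compare growth on the drug with targeting and scrambled guides across at least eight colonies, and check that methylation inhibitors reverse the effect. Yeast lacks plant regulators, so a negative will not exclude a candidate.

8. Advance the two enhancers with the largest reproducible responses accompanied by a confirmed methylation change. Record nulls without such a change as unresolved.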